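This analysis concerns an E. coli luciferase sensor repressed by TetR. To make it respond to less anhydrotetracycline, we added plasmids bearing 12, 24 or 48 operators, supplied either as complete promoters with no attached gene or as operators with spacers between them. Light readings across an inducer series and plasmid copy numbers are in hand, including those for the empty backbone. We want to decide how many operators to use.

We will choose a count separately for each architecture, because bare operators should sequester more TetR than equally many inside promoters, even geneless ones. Expect a lower midpoint, more leak and less fold induction from bare arrays, and extend their titrations downward if needed.

We will plot these three quantities against operators per cell, using the empty backbone as zero, and compare the counts giving equal effects. Evidence is limited and no general conversion exists, so these curves will determine the shortest array that gives adequate sensitivity with acceptable leak.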